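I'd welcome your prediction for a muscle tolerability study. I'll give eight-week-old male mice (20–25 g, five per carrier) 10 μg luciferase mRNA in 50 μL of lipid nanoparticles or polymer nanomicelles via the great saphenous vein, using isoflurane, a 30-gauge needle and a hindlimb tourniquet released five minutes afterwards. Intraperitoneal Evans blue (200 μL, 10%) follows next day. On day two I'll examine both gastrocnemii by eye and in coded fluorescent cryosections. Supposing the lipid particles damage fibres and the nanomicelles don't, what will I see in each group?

Evans blue travels bound to albumin and enters only fibres with leaky membranes, making them fluoresce red. Circulating dye will tint tissues in every mouse, so the uninjected leg sets your baseline.

For the procedure itself to label fibres, it would have to injure the gastrocnemius. Your needle enters a superficial vein, 50 μL is far below the volumes used for hydrodynamic limb delivery, and about five minutes of occlusion is well short of the hour or more generally needed for ischaemic fibre damage. Both groups also undergo identical handling, so it would not explain a difference between carriers.

In the lipid nanoparticle group, expect the injected gastrocnemius to look bluer than its partner, probably in streaks or patches, with clusters of fibres showing bright red cytoplasm in sections. In the nanomicelle group, the injected muscle should look like the uninjected muscles of both groups, with no extra blue by eye, fluorescence confined to vessels and spaces between fibres, and at most a rare positive fibre.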